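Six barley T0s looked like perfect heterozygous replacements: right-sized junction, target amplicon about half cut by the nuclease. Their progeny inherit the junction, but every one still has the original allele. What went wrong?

Most likely the junction sits elsewhere in the genome. If your outside primer also binds the donor, say in a promoter shared with the marker or nuclease cassette, the donor can recombine with itself or another copy and integrate randomly, giving a real, heritable junction. Ectopic targeting does the same by copying flanking sequence from the target first. The half digestion could simply reflect indels, chimerism or an incomplete reaction.

Next likeliest is a one-sided insertion that left the original sequence beside the new copy. PCR template switching can also produce false junctions. Consider homozygous lethality only if the locus proves correct.

First map your primers against the entire transferred DNA. Then run long-range PCR on progeny with both primers well outside the homology arms, and sequence by nanopore. Only original or indel alleles suggests an insertion elsewhere, although a large insertion at the target may fail to amplify. Test both junctions too, including wild-type DNA spiked with a trace of donor, which controls for template switching but cannot expose recombined donor. If it remains unclear, use a Southern blot with a flanking probe. A lethal replacement should give about two carriers per noncarrier, so check for aborted grains and maintain those as heterozygotes.

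Check all six families, since they may differ. Insertions elsewhere won't become replacements by selfing, but plants retaining donor, nuclease and an intact target are worth screening for new events. Otherwise, revisit your T0s or retransform, and favour fully resistant plants with any junction, even an oversized one, which can be a true replacement with end joining on that side. Losing both sites probably marks strong, early cutting. Indels alone can do that too, so genotype about twelve offspring each for plants that keep the junction and lack the original allele, then verify both ends.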